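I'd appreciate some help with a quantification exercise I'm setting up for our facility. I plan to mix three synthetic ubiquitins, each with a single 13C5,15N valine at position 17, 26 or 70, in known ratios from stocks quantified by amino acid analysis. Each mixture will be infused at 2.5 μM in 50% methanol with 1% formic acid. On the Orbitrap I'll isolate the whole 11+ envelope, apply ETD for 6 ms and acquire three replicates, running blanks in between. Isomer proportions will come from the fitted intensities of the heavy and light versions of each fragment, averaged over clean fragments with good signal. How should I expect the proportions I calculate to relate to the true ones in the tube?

Let's follow the molecules, starting in the stocks. Amino acid analysis counts truncated chains as well as full-length protein, whereas we isolate only the intact mass. If one stock had 5% more such impurity, a true 50:50 mixture would read about 49:51. For similarly purified syntheses, that is a small error in the reference values.

Next we spray and isolate. All three proteins have the same sequence and mass, so they stick to tubing, ionise and populate the 11+ state alike. Whatever we leave in other charge states has the same composition as what we keep.

During ETD, some precursor stays unreacted, some is reduced without separating, and some fragments react again. Could the label bias those routes? Carbon and nitrogen isotope effects are at most a few percent at a directly involved bond and negligible elsewhere, and the labels don't scramble. Cleavage yields vary widely, but cancel within each heavy/light pair.

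At detection, the partners sit 6 Da apart, so their envelopes overlap for larger fragments, and hydrogen transfer adds 1 Da shifts. Fitting clean, strong envelopes should keep that error small.

Finally, we convert to proportions. The heavy fraction of c17–c25 gives the V17 isomer, that of c26–c69 gives V17 plus V26, and that of z7–z50 gives V70. V26 comes by difference, so it will be the least precise, especially when scarce.

We should therefore expect calculated proportions to match the true ones, with slope near one and intercept near zero, to within roughly a few percentage points and without isomer-specific response factors.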